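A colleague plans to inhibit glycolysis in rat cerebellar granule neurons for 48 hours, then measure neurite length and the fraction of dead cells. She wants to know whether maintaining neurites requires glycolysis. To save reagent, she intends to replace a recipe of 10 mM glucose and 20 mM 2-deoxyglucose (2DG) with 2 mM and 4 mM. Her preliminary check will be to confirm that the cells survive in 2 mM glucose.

I would change both the mixture and the check. The cheaper recipe keeps the ratio, but in mouse hippocampal cultures, lowering both sugars together increases death, whereas 10/20 mM causes no detectable excess. Those cultures show no clear harm from 2 mM glucose alone, so her check could pass and her neurites could still shorten because cells are dying.

The trend rests on limited evidence, and neither it nor tolerance of 10/20 mM is established in granule neurons. She should start at 10/20 mM and test it beside normal medium and a control with the same glucose and mannitol replacing 2DG. She should score propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei through 96 hours, in independent preparations.

If the mannitol control also shows excess death, the medium needs correcting first. If only the mixture does, she should compare several concentrations at 1:2, each with its own control, without assuming that weaker is safer.

I would approve the neurite measurements once her chosen mixture matches control survival and lowers NADH/NAD+ against its matched control at two hours, indirectly indicating inhibition.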